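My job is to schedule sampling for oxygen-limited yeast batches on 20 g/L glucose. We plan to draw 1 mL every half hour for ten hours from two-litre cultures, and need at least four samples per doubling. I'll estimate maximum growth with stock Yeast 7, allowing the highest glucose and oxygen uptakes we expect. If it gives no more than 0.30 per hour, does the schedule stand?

Draining the culture is no concern, since sampling will take only about 1% of it.

I am, though, asking an optimizer for its best performance under a shortage, which is when it leans on any fictitious shortcut in its network. Yeast 7 has one, a loop through the mitochondrial aspartate transporter r_1117, which exaggerates growth at high glucose-to-oxygen ratios. For accurate rates, that reaction needs bounds of (0, 0).

The loop may well run here, but could it change my decision? Closing a reaction only removes options, so the corrected maximum must be equal or lower. At 0.30 per hour, doubling takes about 2.3 hours, which already spans more than four sampling intervals. Slower growth would span more still.

I'll run the model as supplied and, if it stays within that ceiling, book the half-hourly samples.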